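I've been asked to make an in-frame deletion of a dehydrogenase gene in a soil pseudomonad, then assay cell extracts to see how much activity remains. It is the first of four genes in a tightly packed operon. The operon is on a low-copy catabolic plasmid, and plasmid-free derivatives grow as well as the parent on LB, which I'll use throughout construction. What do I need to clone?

The first position in an operon makes me stop and consider what follows the gene. When the later genes are essential, a dispensable target can resist clean deletion while accepting a resistance cassette in the operon's direction. That is known from informal bench experience with lbcA in P. aeruginosa, and at a comparable locus I would build both designs.

Here, though, the cells can lose the entire plasmid and grow normally on my construction medium. None of the three downstream genes is needed for survival, so lowering their expression would not cost the cell an essential function. Losing the dehydrogenase carries no growth penalty on LB either, so I have no reason to expect a sickly mutant hidden among wild-type segregants. This is an ordinary locus.

One construct will do. I'll fuse the flanks in frame in our sacB vector, isolate integrants, counterselect on sucrose, and identify the deletion by colony PCR. Then I'll prepare extracts from mutant and parent and compare their dehydrogenase activities.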